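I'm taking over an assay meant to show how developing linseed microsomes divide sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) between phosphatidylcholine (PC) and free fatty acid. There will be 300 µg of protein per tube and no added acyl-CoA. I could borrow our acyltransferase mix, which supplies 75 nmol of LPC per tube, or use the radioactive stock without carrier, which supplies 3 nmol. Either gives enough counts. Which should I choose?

Habit favours 75 nmol, to keep substrate plentiful. But competing reactions can share a substrate differently as its concentration changes. Safflower microsomes turn oleoyl-LPC mainly into PC near their endogenous level, and can turn a large excess mainly into free fatty acid. That shift is thinly documented and unexplained. Linseed may not share it, but the split is my whole question, so I need to check.

First, I'll measure the LPC already in these membranes. My options are 10 and 250 nmol/mg, and I want to start near the pool.

Second, I'll compare one and ten times the pool with the 75 nmol dose, all at 300 µg of protein and with heated-membrane blanks. If I can't measure the pool, I'll use 3 and 30 nmol for the first two.

Third, I'll borrow the safflower conditions as a starting point: 0.1 M phosphate, pH 7.2, at 30 °C for up to 16 minutes. I'll sample early too, and use only times when LPC remains.

Fourth, I'll extract the lipids and run the TLC plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3). After drying, I'll run it fully in heptane/diethyl ether/acetic acid (70:30:1). This resolves diacylglycerol (DAG), which can carry about a quarter of the product label in safflower. It probably comes from new PC, so I'll express both PC alone and PC plus DAG as shares of the blank-corrected product counts.

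Fifth, I'll treat the PC with phospholipase A2. I need substantial sn-2 label before calling this transacylation, because residual acyl-CoA would leave it mostly at sn-1.

For amounts, I'll multiply by (added + endogenous LPC)/added LPC. Those will be estimates, since they assume that the two mix fully and react alike.

If the split holds across doses, I'll keep our usual mix. If it shifts, I'll work near the pool and report the dose dependence.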